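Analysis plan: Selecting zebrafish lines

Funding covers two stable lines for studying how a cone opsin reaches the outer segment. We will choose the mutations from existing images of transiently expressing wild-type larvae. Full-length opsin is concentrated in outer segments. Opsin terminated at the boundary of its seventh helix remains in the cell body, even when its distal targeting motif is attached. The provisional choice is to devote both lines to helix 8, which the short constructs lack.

Line selection will wait for a check of the truncation boundary. Removing helix 8 this way may also have removed the lysine or arginine that seats helix seven. The resulting endoplasmic reticulum (ER) retention could hide a functional motif, so the present images cannot single out helix 8.

If that residue is absent, our primary comparison will cross its presence or absence with presence or absence of the motif. A neutral substitution will control for spacing, and helix 8 will be restored separately. All constructs will carry a small N-terminal tag.

The outcome will be background-subtracted outer segment signal divided by whole-cell signal, averaged per larva. Scores above an ER-resident reference will support escape. Specific targeting will require exceeding an untargeted reference, with full-length opsin as the benchmark. We will repeat all measurements without endogenous opsin, which may substantially inflate delivery.

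Rescue only by residue plus motif will redirect one line to the motif. Rescue requiring helix 8 will support the original choice. Evidence for junction masking comes from one receptor, so we will not assume it holds in cones.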